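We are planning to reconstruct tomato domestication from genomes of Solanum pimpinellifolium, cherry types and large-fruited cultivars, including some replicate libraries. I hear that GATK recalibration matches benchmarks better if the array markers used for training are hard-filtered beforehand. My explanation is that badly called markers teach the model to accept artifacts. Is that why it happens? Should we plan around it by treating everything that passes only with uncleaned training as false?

Plan on cleaning the markers, but don't assume that everything it excludes is false.

In at least one chromosome region of cultivated and wild tomato, cleaned markers with a slightly higher prior match a high-coverage, hard-filtered benchmark better than uncleaned training or plain hard filtering. The gain is in population clusters and linkage disequilibrium (LD) decay among SNPs where those methods disagree. Most SNPs pass all three, so your overall clusters may not improve.

Your explanation is possible, but has not been demonstrated. Cleaning could instead favour the easily mapped sites that such a benchmark contains, while discarding true variants in divergent plants. That would matter for a domestication history, so use a plan that works either way:

1. Locate the validated markers in your raw joint calls and remove each one with QD < 2, FS > 60, MQ < 40 or SOR > 3. This is the key step, and it can cost around a tenth of the list.
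2. Supply the survivors to VariantRecalibrator as training and truth, with a 95% prior, entered as about 13 on the Phred scale.
3. Model DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
4. Apply the model to the raw callset at the 99.9% tranche. Expect somewhat more SNPs than hard filtering would leave. Conventional uncleaned training passes roughly a quarter more than this recipe, most likely because it admits more false calls.
5. Run again with the uncleaned markers, keeping the same prior and tranche, and collect the SNPs that pass only there.
6. Match them to shared SNPs by allele frequency and missingness, then compare LD or concordance between your replicate libraries.

If the extras are numerous and perform equally well, validate a few, concentrating on divergent wild accessions, and add the extras back if confirmed. If they are few or perform worse, reconstruct the history from the cleaned callset.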